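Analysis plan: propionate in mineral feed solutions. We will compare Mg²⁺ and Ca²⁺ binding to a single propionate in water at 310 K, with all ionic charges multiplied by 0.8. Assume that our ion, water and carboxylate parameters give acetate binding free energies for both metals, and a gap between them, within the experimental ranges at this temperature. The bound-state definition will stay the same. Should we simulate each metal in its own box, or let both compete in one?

The acetate agreement covers both metals and their difference, which settles the choice of charges. With some parameters, a factor of 0.8 binds Ca²⁺ too weakly to acetate while treating Mg²⁺ acceptably, producing a false magnesium preference of about 3 kJ/mol. Our model does not have that error, and propionate also offers just one carboxylate. We will therefore retain 0.8 for both.

The choice of box is then a practical one. Separate boxes give each 1:1 association directly, whereas a mixed box requires us to sample slow exchanges between competing metals.

For each metal, we will run well-tempered metadynamics on its distance to the carboxyl carbon and its water coordination, allowing about 3 μs. We will reweight the trajectories, apply the existing bound-state definition, and correct for standard volume and ionic strength. Selectivity will be ΔG°(Mg) − ΔG°(Ca), with negative values favoring magnesium, and will appear beside the acetate baseline with uncertainties from block averaging.

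We will proceed with separate boxes and the common factor of 0.8.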